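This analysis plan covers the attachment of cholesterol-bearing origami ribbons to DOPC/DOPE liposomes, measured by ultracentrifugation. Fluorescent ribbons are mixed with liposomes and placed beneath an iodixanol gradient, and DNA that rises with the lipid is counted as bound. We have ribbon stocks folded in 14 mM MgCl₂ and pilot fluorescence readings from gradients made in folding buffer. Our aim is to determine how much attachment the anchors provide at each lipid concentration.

The primary analysis will use only runs in which every solution lacks magnesium. This ion can bridge unanchored DNA to zwitterionic lipids and carry it upward, so the pilot readings may overstate anchoring. Adding NaCl to the sample alone would be unreliable, because rising liposomes leave that sodium behind and enter layers containing magnesium.

1. We will exchange anchored and anchor-free ribbons into 50 mM HEPES, 500 mM NaCl, pH 7.6. Each will receive five 400 µL washes in a prerinsed 100 kDa filter, at 1,500 × g for about two minutes per wash.
2. We will inspect folding by AFM. If the ribbons deteriorate, we will first raise NaCl. The least magnesium that preserves them is a last resort, to be reported separately. Each change requires a new anchor-free control.
3. Liposomes and all gradient layers will contain the same final HEPES and NaCl concentrations.
4. We will incubate 3 nM ribbons with 0, 10, 25, 50, 250 and 500 µM lipid for one hour at room temperature, or longer if binding is still rising. Anchor-free ribbons will receive 0 and 500 µM.
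5. Binding will be calculated as floated DNA fluorescence divided by total recovered DNA fluorescence, after background subtraction.
6. We will cross-check on 1.5% agarose, cast and run in magnesium-free 0.5× TAE at 65 V for 90 minutes in an ice-water bath. Here binding equals 1 − I/I₀, using free-band intensities with lipid (I) and without it (I₀).
7. To size the artifact, we will repeat the anchor-free control with 10 mM MgCl₂ throughout.

The evidence for this approach is qualitative and gel-based, and findings vary among groups. We will therefore accept results only if anchor-free ribbons neither float nor shift at 500 µM lipid, while anchored ribbons bind progressively. Conclusions will concern membrane association and will make no claim about insertion.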